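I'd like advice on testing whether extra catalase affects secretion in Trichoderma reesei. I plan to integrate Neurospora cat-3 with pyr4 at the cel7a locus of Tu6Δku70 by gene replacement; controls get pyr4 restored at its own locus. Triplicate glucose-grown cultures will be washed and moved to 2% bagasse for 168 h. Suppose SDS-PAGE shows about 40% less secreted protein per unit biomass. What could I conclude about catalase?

Let's start with what the gel responds to. Stain reports the mass of protein in the supernatant, and in T. reesei growing on a cellulosic substrate, the largest contributor is Cel7A, or cellobiohydrolase I. It typically makes up roughly half or more of the secreted protein.

Now we draw the two strains. The control has pyr4 restored at its own locus and keeps cel7a. The catalase strain has cel7a replaced, so it cannot make that protein at all. If we imagine that catalase does absolutely nothing, what do we see? We still lose the dominant band, and total protein falls by something like half, perhaps less if other enzymes or secreted CAT-3 make up some of the difference. Our 40% drop sits comfortably within that expectation.

There is a second consequence. Cel7A does much of the work on crystalline cellulose, so over 168 hours the replacement strain may release less sugar from bagasse, changing both growth and induction of the remaining enzymes. Dividing by biomass won't undo that. Nor can we simply subtract the Cel7A band, because the other bands may have changed in response to its loss.

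So we could conclude nothing about catalase from this comparison. The likeliest explanation for the drop is deletion of cel7a, and the gel should show its broad band at roughly 60 to 70 kDa missing. A real catalase effect in either direction could be hidden underneath.

We need a control with cel7a replaced by pyr4 alone in the same parent, ideally alongside a strain carrying catalytically inactive cat-3 there to separate enzyme activity from expression burden. Alternatively, we can put cat-3 at a neutral locus and compare it with a marker-only insertion, leaving cel7a intact in both. Once we confirm that catalase activity has risen, a difference between those matched strains becomes interpretable.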